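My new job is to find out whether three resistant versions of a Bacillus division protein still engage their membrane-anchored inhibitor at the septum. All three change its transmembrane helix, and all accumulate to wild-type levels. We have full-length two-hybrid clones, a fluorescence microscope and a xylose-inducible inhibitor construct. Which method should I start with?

Loss of the target protein isn't the explanation, given its normal abundance. The awkward part is that the question concerns a location, while the handiest tool reports association somewhere else. A reading of that kind can stay put even when recruitment collapses. The evidence is narrow and the cause unknown, but if I began with our clones and saw equal colour, I might wrongly decide that the targets bind normally and are overactive.

Because helix substitutions can empty the septum of inhibitor without changing the full-length result, I'll start at the microscope. Each allele goes at the native locus, with tagged inhibitor and a second colour marking rings. Diffuse inhibitor beside intact rings would mean failed recruitment, provided blots show similar amounts of intact fusion. Next I'll use truncations and domain swaps to seek a stable piece that localizes by itself. If I find one, it becomes my two-hybrid probe against wild-type and resistant targets, with the complete inhibitor run alongside.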